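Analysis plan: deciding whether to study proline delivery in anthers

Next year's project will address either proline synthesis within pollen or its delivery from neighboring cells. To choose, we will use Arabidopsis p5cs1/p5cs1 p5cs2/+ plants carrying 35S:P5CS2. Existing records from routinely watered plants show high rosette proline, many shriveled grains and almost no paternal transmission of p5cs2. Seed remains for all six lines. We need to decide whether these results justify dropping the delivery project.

Before choosing, we will regrow the lines and water them twice weekly with 100 mM NaCl (5.84 g per liter), from flowering onset until the experiment ends. Proline from 35S:P5CS can disappear around flowering, apparently through silencing, so our earlier plants may have had no extra proline to deliver. Salt can restore the floral supply. Excluding faded lines instead could eliminate all six.

Wild type, untransformed mutant and transgenics will each have salted and unsalted groups, with at least three inflorescence samples assayed per group. We will score flowers that develop under treatment and reduce the dose if wild-type pollen deteriorates.

Because only one group's work supports this regime, the decision depends on verified recovery. Unless salted transgenics clearly exceed salted mutants in proline and approach unstressed wild type, failed rescue will count toward neither project.

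If proline recovers and transmission rises toward 50%, we will pursue delivery. If proline recovers but transmission stays low, we will test a tapetum driver, with a pollen-specific positive control, before abandoning delivery, since tapetal expression can give partial rescue.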